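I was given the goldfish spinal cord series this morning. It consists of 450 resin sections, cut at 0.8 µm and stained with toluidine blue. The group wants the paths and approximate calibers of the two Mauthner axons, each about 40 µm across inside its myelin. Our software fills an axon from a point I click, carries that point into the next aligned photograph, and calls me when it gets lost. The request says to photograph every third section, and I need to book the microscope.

A seed carried between sections works only if it lands inside the same axon again. When the interior is under about 4 µm wide, a little wandering, shape change or misalignment can put it outside. Skipping sections then raises failures per step faster than it reduces the number of steps, so the total number of corrections grows. With fibers like that, I would photograph everything.

My two axons are about 40 µm across, ten times that size. A central seed has roughly 20 µm of axoplasm on every side, and the small irregularities that lose a fine fiber will leave it well inside. I have no reason to triple the imaging.

I will book time for 150 photographs, 2.4 µm apart, as requested. I will align them, keep them in grayscale, seed both axons centrally and let the fills run. The centers will give me the paths, and d = 2√(area/π) will give me the calibers. Before handing them over, I will make my usual check for jumps in position and abrupt changes in area.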